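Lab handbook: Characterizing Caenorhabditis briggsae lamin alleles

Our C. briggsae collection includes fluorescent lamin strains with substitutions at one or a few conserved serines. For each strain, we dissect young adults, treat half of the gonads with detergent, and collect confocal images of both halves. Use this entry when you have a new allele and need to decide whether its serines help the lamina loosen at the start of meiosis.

1. Analyze the untreated gonads first. Remaining phosphorylation may allow normal extraction even when lamin fails to move inward, so detergent alone can miss a weak allele.
2. Select equatorial planes through mitotic and transition-zone nuclei, with interiors brighter than background. Projections would blend rim and interior.
3. Calculate Q = (rim − background)/(interior − background) from mean intensities, because this captures lamin's distribution.
4. Calculate D = mean transition-zone Q/mean mitotic Q, so each gonad supplies its own baseline.
5. Compare D against identically tagged wild type. Count gonads as replicates, since neighboring nuclei are not independent.
6. Score extracted gonads as meiotic rim intensity over mitotic rim intensity, including a resistant control to show that retention is detectable.
7. Combine the readouts. D shifted toward 1 implicates the serines even with normal extraction, and added resistance indicates strong impairment. If both are normal, test larger site combinations.

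The evidence comes from few C. elegans mutants and gives no cutoff. Confirm that wild-type C. briggsae gives D below 1, and use that pilot's variance to choose sample sizes.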